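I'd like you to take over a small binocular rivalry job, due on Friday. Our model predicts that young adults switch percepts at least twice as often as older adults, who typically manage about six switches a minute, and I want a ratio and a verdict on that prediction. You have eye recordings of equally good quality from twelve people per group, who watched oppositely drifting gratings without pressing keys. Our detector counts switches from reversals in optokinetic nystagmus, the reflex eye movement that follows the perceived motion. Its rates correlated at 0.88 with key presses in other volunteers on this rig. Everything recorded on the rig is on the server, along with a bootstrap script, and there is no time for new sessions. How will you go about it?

The obvious route is to count detected switches, divide the group means and bootstrap over people. Whether that tests your prediction depends on what happens to a switch on its way into the count.

A perceptual switch usually reverses the eye movement, and the detector usually catches it. Missing the same fraction in both groups would cancel in the ratio. Poorer tracking in older eyes would not cancel, but your recordings are equally good, so I can set that aside. However, the detector may also count reversals caused by blinks, stray saccades or wavering pursuit while the percept stays unchanged. These accumulate with recording time, so even an identical false rate in both groups pulls the ratio towards one.

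Suppose the true rates are twelve and six a minute, exactly meeting your prediction. Three false switches a minute would give fifteen and nine, a ratio of 1.67. The bootstrap would then put an interval around the wrong number, and we might reject a correct model. The correlation of 0.88 offers no protection, because adding a constant to every rate leaves a correlation unchanged.

I don't know that your detector has such an offset, but the recordings behind that correlation should be on the server, with their key presses. Regressing detected rate on reported rate will estimate both the background, from the intercept, and the sensitivity, from the slope. Since an intercept can be poorly determined, I will check it against the frequency of detected reversals with no nearby key press, allowing for reaction time. Carrying this calibration over to passive viewers remains an assumption, which I will state.

So I will subtract the estimated background from both group means before dividing, and extend the bootstrap to resample the validation volunteers as well as your two groups. On Friday you will have the corrected ratio beside the raw one. I will call the prediction supported if the corrected interval lies above two, contradicted if it lies below, and unresolved if it spans two, which is quite possible with twelve per group.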